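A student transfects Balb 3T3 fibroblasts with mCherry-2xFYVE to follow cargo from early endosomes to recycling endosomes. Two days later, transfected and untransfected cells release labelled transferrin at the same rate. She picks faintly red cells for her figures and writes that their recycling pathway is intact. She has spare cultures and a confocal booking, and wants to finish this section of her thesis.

**1. Do her observations support her sentence?**

They do not. Expressed 2xFYVE occupies the PI3P that early endosomes need to feed the pericentriolar compartment. As with Vps34 inhibition, Rab11a can scatter and the compartment disappear, although it carries little probe itself. Transferrin gathers in enlarged Rab5 endosomes and apparently returns directly to the surface at the usual speed. Faint cells can also lose central transferrin accumulation.

**2. Which measurements would settle the matter?**

She should compare expressers with untransfected neighbours, mCherry alone and the non-binding double C215S probe. All three controls should keep their Rab11a cluster. After loading transferrin for 45 minutes, she should stain Rab11a, γ-tubulin and Rab5, using parallel coverslips as needed. Full stacks are necessary because the cluster lies under the nucleus in about a fifth of normal cells.

She then divides each cell into a juxtanuclear zone (a 90-degree sector facing the centrosome and extending half a nuclear diameter), a subnuclear zone and the remaining periphery. Each zone's share is its background-corrected Rab11a signal divided by the cell total. About half is normally juxtanuclear. She also calculates three-dimensional Manders overlap, the fraction of transferrin signal in Rab11a-positive voxels, and repeats this for Rab5. Plotting these values against mCherry intensity reveals whether any expression level behaves like the controls. Very weak expression remains untested, so she cannot assume a safe cutoff.

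**3. How should she confirm the role of PI3P and prepare her figure?**

She should give untransfected cells 3 µM VPS34-IN1 for an hour and verify that EEA1 leaves endosomes. The cluster should disperse, then reassemble within about 30 minutes of washout. SAR405 also disperses it, but wortmannin and LY294002 may not. Her picture of the undisturbed pathway should come from probe-free cells, fixed and stained for Rab11a and endogenous EEA1.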